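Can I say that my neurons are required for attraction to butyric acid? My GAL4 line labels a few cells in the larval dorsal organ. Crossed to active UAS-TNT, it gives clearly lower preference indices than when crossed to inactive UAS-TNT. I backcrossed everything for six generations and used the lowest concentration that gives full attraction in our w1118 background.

Saying so now could blame your neurons for a defect of the active TNT stock. That stock can apparently reduce attraction without GAL4, even after backcrossing and at a dose giving full wild-type attraction, and inactive TNT would not reveal this. The evidence is narrow, so check yours by crossing both TNT lines to w1118. Choose the lowest dose at which those larvae and your inactive driver cross are all robustly and similarly attracted. Run all four genotypes there, and claim a requirement at that dose only if silenced larvae fall significantly below both active TNT alone and the inactive driver cross.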